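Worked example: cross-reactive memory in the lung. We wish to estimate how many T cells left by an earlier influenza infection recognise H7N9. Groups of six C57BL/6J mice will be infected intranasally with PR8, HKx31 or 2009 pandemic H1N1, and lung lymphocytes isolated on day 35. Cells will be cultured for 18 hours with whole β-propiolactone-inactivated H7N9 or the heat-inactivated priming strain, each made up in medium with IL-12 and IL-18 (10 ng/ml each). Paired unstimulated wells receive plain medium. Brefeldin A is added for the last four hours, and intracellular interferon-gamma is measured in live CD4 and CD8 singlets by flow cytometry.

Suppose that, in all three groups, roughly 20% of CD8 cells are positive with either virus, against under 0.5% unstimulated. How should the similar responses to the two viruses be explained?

I first compare what the wells contain. Both virus preparations bring IL-12 and IL-18, while the unstimulated wells get neither. Together these cytokines induce interferon-gamma in memory CD8 cells without antigen. At 10 ng/ml each they are near saturating, and they act within hours, so 14 hours before brefeldin is ample. A day 35 lung is rich in responsive cells, making 20% quite plausible from cytokines alone.

Against that, I would expect inactivated virus to supply little class I peptide, since it depends largely on inefficient cross-presentation. My rough guess is a specific response of a few percent at most. Could the virions themselves activate cells nonspecifically? They can trigger innate cytokines, but that should add little beside the dose already supplied.

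Conserved internal proteins make real cross-reactivity plausible, yet equal responses across three priming strains and two differently inactivated preparations are just what a shared cytokine stimulus predicts.

I would therefore attribute the similarity mainly to IL-12 and IL-18 bystander activation, and would not report 20% as recognising H7N9. I would add cytokine-only wells, expecting nearly 20% there too, and measure recognition without added cytokines, using a five to six hour stimulation with H7N9 NP and PA peptides, or matching tetramers.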